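An enzyme solution shaken with a porous carrier loses activity. Some enzyme has bound, but some may have been inactivated while still dissolved, possibly through contact with the surface. Calling the entire loss binding inflates the yield.

Likewise, software that aligns brain sections to an atlas is judged by the gap between an expert's paired landmarks. The gap includes her own mistakes, and repeated marking cannot expose consistent ones. Each measure charges two contributions to a single source.

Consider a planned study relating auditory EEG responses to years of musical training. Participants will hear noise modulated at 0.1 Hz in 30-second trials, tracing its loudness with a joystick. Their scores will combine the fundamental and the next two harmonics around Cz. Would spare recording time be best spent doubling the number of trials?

These scores also merge processes that occur together, and repetition reduces only random error. Joystick tracking, like enzyme inactivation, adds to the total, and like the expert's habits it recurs on every attempt. More trials would sharpen an inflated score, and a difference in how musicians rate could pass for a difference in how they hear. The task's contribution appears to fall at the harmonics, with little at the fundamental.

Spend the time on identical trials without rating. Strip recurrent transients from both sets, then score log power at 0.1 Hz minus the mean of its two neighbours. Admit a harmonic only if the unrated trials show it, and take its value from them. Before correlating anything with training, confirm that scores exceed zero across participants and that phase coherence beats a random-phase null, because slow sound may leave no dependable fundamental to correlate.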